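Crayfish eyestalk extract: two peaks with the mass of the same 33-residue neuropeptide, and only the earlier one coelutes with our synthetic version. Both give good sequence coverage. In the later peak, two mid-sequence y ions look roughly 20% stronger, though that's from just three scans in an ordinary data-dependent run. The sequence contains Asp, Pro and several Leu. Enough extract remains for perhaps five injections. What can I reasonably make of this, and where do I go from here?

You have a probable isomer of your peptide, but no evidence yet for its type or position. A 20% difference over three data-dependent scans is within ordinary variation.

A D-residue is a good candidate, since crayfish eyestalks make D-Phe forms of hyperglycaemic hormone. IsoAsp is also plausible and can arise during handling, while a Leu/Ile variant would give identical b and y masses. A slow proline conformer is less likely. Check your existing data for the 0.984 Da of deamidation first.

Optimise on the synthetic peptide, including measuring how much its fragment ratios scatter. Good coverage doesn't show that a charge state will reveal a D-residue, and a lower charge can hide it. Without a known epimer to test, the higher abundant charge is your best guess. Then spend two injections on targeted HCD at that charge and about 20% normalised energy, with around 20 scans per peak. A reproducible gain in a doubly charged y ion's share of fragment signal tentatively suggests a D-residue one or two residues before that cleavage. A flat result excludes nothing, especially near the termini.

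Collect both peaks if you can split the flow, and reinject some of the later one, since a conformer should regenerate both.

Use the third injection to collect the later peak for digestion, comparing it with digested synthetic peptide, separately and mixed. A shifted fragment narrows down the site. Resistance to Asp-N would suggest isomerised Asp, and ETD can confirm isoAsp through its c+57 and z−57 ions.

Keep the last two portions at −80 °C in low-binding tubes for coinjection with synthetic candidates, ideally under two different LC conditions. Until one matches, report it as a putative isomer.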